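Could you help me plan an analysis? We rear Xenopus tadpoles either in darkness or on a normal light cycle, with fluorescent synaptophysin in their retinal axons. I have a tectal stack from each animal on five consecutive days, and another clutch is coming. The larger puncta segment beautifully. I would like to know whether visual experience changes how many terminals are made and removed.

Compare net density change using your existing stacks, and record rapid movies in the next clutch to follow individual puncta. Developing puncta can move, split and merge within minutes. If you match them between days, a surviving terminal that shifts becomes one removal plus one addition, probably most often in the youngest animals. Large puncta move too, and a wider search radius picks up neighbors.

1. Count the same volume in 3D with unchanged settings, dropping sessions in which mean punctum brightness shifts.
2. Calculate D = count/volume and percentage change as 100 × (D₂ − D₁)/D₁. Inspect each field, then compare groups with tadpoles as replicates. Equal gains and losses will cancel.
3. In both groups at each age, take a stack every 30 seconds for up to half an hour.
4. Report the fractions of small and large puncta moving within five minutes, and give splits and merges separately per 100 puncta per minute.

This advice rests on limited mouse work, so check in your movies how far tadpole puncta travel.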